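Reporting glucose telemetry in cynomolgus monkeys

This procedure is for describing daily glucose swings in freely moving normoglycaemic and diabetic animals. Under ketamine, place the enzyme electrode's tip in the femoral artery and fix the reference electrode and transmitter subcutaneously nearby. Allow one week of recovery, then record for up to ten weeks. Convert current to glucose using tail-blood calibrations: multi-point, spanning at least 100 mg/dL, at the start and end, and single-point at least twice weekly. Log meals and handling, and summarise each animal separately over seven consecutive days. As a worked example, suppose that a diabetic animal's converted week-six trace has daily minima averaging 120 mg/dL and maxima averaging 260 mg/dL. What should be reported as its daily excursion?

The electrode reports current from enzymatic glucose oxidation, plus a small background. If glucose were actually constant, temperature changes or other oxidisable substances would have to more than double the apparent concentration each day to produce this trace. A body temperature cycle of one or two degrees would contribute roughly several percent. Oxygen shortage could flatten peaks, but is unlikely in arterial blood at these concentrations.

Enzyme ageing and fouling could reduce sensitivity by week six and hide part of the swing. However, twice-weekly calibrations track slow drift, and the multi-point calibrations check slope and offset at both ends. As a rough illustration, an unrecognised background equivalent to 10 mg/dL, with calibration near 190 mg/dL, would distort the excursion by about 5%, or 7 mg/dL. Differences between tail and arterial blood should likewise be modest when calibration is done at steady glucose.

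The mean daily excursion should be reported as 260 − 120, or about 140 mg/dL (7.8 mmol/L). It should be defined as that animal's daily maximum minus minimum, averaged over seven days in week six, and accompanied by the day-to-day spread and the meal and handling log.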